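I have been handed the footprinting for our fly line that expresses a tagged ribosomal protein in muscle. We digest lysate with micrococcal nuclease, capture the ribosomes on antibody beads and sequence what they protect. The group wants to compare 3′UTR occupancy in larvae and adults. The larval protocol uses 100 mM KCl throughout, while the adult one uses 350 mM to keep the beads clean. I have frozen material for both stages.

My first thought is that the adult preparation is stricter, so any extra 3′UTR signal there must be convincing. But that salt is present while the nuclease works. These fragments tolerate salt and are lost to cutting faster than coding footprints, so adults could come out higher through gentler digestion alone. Beads will not rescue the comparison, because the signal can accompany purified ribosomes.

I need one digestion buffer for both stages. Since we want to keep these fragments, I will start with a mild digest in 350 mM KCl, with magnesium and calcium at 5 mM each.

The effect rests on limited work, mostly with cushions, and other labs' experience varies. I will check it by splitting each lysate across both salts and several enzyme doses, keeping bead washes identical. For each, I will calculate 3′UTR reads over total mRNA reads, expecting a decline with dose. Gradients, fragment sizes and 18S rRNA content will tell me which digests match.

Only matched samples get compared, and even then I cannot call the signal translation.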